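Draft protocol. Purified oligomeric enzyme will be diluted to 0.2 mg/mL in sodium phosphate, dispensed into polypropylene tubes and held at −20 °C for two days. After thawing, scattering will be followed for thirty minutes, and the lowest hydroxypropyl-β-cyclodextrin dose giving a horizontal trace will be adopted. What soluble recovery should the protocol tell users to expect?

Comments. The acceptance test concerns how a sample looks, while the promise concerns what it delivers. Such substitutions err towards optimism, because outward signs can survive a deeper failure. Drug-arrested parasites can look alive by staining and yet be unable to multiply.

Here, aggregates that have finished growing give a horizontal trace even with almost no enzyme dissolved, so users could be promised protein that isn't there. The trace proves no rescue, and low doses help some proteins but not others. State no recovery until you have done the following.

1. Freeze doses from 0.1 to 100 mM, since protection can take about 75 mM.
2. Ultracentrifuge, and compare the remaining absorbance with never-frozen enzyme.
3. Adopt a dose with no sedimented loss, and quote its measured recovery.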